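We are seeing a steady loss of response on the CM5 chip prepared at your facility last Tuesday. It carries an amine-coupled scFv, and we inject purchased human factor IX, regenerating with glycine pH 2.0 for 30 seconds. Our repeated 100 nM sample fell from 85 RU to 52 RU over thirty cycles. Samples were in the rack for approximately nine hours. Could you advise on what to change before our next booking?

The likeliest cause is cumulative acid damage to the scFv, so I would prepare a fresh surface and regenerate more gently.

- Try glycine pH 3.0, then 2.5, for 15 seconds, or 2 M magnesium chloride. If binding requires calcium, try 10 mM EDTA. Confirm stability over ten cycles.
- Factor IX may also be adsorbing or degrading in the rack. Use capped, low-binding vials and 0.05% Tween 20, with cooling if available.

To distinguish these, first inject freshly thawed 100 nM factor IX over the old chip. Recovery toward 85 RU implicates the sample, while about 52 RU implicates the surface. If your baseline climbed across cycles, suspect incomplete regeneration instead and try two short pulses.

Should no regeneration prove suitable, single-cycle kinetics avoids it between concentrations.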